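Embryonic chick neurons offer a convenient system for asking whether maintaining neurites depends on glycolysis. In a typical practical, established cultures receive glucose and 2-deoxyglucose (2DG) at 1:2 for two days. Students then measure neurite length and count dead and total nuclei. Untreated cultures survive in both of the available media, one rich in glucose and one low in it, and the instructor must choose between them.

Equal proportions do not guarantee equal survival. In mouse neurons, lowering both sugars increases death despite reducing the inhibitor, whereas 10 mM glucose with 20 mM 2DG can spare viability. Glucose that is adequate alone can become inadequate under competition.

These concentrations are not established for chick cells. Test glucose/2DG at 10/20, 5/10 and 2/4 mM for the full two days, including both media's own glucose levels. Compare each dead-cell fraction with a control substituting mannitol for 2DG. Choose a mixture without excess death, and try more glucose if cells die.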